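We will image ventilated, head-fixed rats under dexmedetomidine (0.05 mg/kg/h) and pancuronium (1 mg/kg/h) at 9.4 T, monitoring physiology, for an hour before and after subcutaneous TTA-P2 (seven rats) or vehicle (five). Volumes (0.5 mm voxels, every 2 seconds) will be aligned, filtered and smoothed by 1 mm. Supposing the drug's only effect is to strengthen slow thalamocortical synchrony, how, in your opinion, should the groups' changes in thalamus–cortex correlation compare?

Thalamus–cortex correlation reflects the share of slow signal fluctuation that the two regions have in common, so stronger synchrony should raise it unless another shared signal changes as well.

Head movement could supply such a signal by shifting tissue between voxels. To distort the comparison, however, it would need to be an appreciable fraction of a 0.5 mm voxel and change differently between groups after injection. These rats are head-fixed and continuously paralysed, so residual displacement is probably tens of micrometres at most, as a rough estimate, and alignment and smoothing reduce its effect further. Ventilation can cause small apparent shifts, but these should be similar across periods and groups.

Sedation could also drift over two hours and alter connectivity. The vehicle rats share the same infusion, injection and elapsed time, however, and a drug that affects only synchrony would give the groups no reason to drift differently.

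Thalamus–cortex correlation should therefore rise more in the TTA-P2 group than in the vehicle group, which should stay near baseline apart from modest drift. The appropriate comparison is each rat's after-minus-before change in Fisher-transformed correlation, contrasted between groups.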